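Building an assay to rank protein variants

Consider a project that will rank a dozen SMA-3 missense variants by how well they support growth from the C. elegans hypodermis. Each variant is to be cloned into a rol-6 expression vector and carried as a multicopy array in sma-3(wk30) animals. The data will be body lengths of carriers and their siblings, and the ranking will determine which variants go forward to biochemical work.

A variant can be called defective only if the wild-type protein works in the same vector. That cannot be assumed here. Although the rol-6 promoter is active in the hypodermis, wild-type sma-3 expressed from it can fail to rescue alone, while still improving rescue when pharyngeal constructs are present. An entire panel could look inactive, and the hypodermis could wrongly appear to be an unsuitable tissue. Settle the vector before cloning the variants.

Begin with wild-type elt-3p::gfp::sma-3, the plasmid pCS223, at 5–50 ng/μL. Carriers usually end up about one-fifth longer than siblings, and sometimes more. Make native-promoter lines as well to establish the upper limit.

Next, compare the candidates directly, since one laboratory's results do not always hold in another. Place the same wild-type cassette under rol-6, elt-3 and native control, and inject the null mutant using a common dose and marker. Grow several healthy lines of each at 20°C. Record lengths 96 and 120 hours after egg laying, relying on the second reading to accommodate delayed development.

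Then choose the vector. A rol-6 construct that rescues consistently needs no replacement. If it fails and elt-3 works, use elt-3. If the native construct also fails, correct the cassette or array. If only the native construct works, compare myo-2p::sma-3 plus marg-1p::sma-3 with and without rol-6p::sma-3 before abandoning a hypodermal assay. Adding more of the rol-6 plasmid alone is ineffective.

This procedure identifies a usable driver without explaining the failures. Cycling of collagen promoters with the molts is one unproven possibility, and weak total expression is another.

Finally, score each variant as its length gain over siblings divided by the wild-type gain in the same vector. Use several lines and confirm expression, because partial rescue leaves a narrow range for ranking. Build the panel only in a vector whose wild-type version has rescued reproducibly in your hands.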